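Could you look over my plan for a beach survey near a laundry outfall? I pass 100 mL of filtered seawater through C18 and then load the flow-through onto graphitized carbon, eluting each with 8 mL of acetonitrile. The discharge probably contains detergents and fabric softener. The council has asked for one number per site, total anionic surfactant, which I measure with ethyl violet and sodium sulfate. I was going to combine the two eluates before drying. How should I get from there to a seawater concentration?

Go ahead and combine them. Separate extracts matter when you need dye readings of cationics or nonionics, because anionics conceal cationics and cationics raise the apparent nonionic level. You are measuring only anionics, and ethyl violet with sodium sulfate tolerates the other two classes, so the softener gives you no reason to double your assays.

Dry the combined eluate under nitrogen and redissolve it in a measured volume of ultrapure water, around 4 mL. Assay 1.1 mL, or whatever volume matches your standards. Prepare a procedural blank using both cartridges and combine its eluates in the same way.

The extract concentration is C = D × (A − A_blank)/m, where A is absorbance, m is your calibration slope and D is any extra dilution relative to the standards. Multiply C by the extract volume and divide by 100 mL to get the seawater value.

That tolerance is established for only a few surfactants, so include a mixed standard in salt water as your routine recovery control. Recheck it if you ever switch to methylene blue.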